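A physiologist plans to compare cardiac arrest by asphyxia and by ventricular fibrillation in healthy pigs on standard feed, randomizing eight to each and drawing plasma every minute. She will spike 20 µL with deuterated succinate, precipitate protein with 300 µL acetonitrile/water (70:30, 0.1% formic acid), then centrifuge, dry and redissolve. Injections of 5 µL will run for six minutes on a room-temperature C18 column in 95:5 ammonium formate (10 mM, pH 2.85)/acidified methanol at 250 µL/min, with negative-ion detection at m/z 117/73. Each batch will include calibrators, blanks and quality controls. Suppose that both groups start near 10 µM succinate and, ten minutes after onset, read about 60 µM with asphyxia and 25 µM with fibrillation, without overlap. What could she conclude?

Let's start with what the detector counts: anything at succinate's retention time that goes from m/z 117 to 73. Methylmalonate does that too, and the deuterated standard corrects for suppression and losses but cannot remove an isomer. Acidic C18 conditions can separate the two, but suppose we get no separation. Methylmalonate can then be at most the 10 µM baseline, and is probably much less in pigs fed adequate B12. If succinate did not differ, we would need an extra 35 µM of methylmalonate within ten minutes in just one group. That is implausible, whereas oxygen-starved mitochondria accumulate succinate that quickly. One mixed standard would check the separation.

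Next we ask how succinate reaches the needle. Fibrillation stops flow immediately, while an asphyxiated heart pumps increasingly hypoxic blood for several minutes, washing succinate out of tissues. That could explain much of the gap, so we cannot rank tissue production from plasma.

She can conclude that plasma succinate really rises more with asphyxia, about sixfold against 2.5-fold, and distinguishes the two models ten minutes after onset at her sampling site. Claims about tissue accumulation or injury would need tissue measurements, and she should also plot the curves against time since loss of circulation.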